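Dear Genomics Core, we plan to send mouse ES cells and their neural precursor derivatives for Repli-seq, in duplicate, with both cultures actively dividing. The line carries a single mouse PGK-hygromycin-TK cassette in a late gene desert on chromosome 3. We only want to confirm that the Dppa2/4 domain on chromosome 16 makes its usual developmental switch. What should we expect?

Differentiated samples often raise fears of too few S-phase cells, but yours will still be cycling.

We did notice the active marker in late DNA. Mouse PGK can make the domain around it replicate earlier in ES cells, probably through transcriptional elongation, whereas human PGK on the same short transcript doesn't detectably. For anyone measuring the insertion site, we would recommend human PGK with a short, terminated transcript.

That effect is local, however, and can mislead you only if the domain you score contains the cassette. Your chromosome 3 site may well be advanced, but it contributes no reads to a domain on chromosome 16.

Expect Dppa2/4 to replicate early in the ES cells and late in the precursors, provided that differentiation succeeds. Please send the line as it is, mouse PGK included, and we'll run the standard analysis.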